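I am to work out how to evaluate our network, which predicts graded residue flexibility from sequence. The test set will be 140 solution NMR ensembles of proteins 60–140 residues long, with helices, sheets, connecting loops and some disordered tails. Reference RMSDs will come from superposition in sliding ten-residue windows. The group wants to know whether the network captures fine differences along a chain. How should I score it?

Swinging of whole segments is the obvious threat to the RMSDs, but local superposition already removes rigid-body motion.

What gives me pause is that I want to demonstrate fine discrimination on data containing a coarse pattern. If broad categories are easy to recognise and differ in the measured quantity, recognition alone produces a correlation. Zero is then the wrong standard.

In my ensembles, loops will generally vary more than helices and strands. Controlling for disorder won't cure this, because the contrast persists inside ordered regions. I could announce graded flexibility when the network has learned only where loops are.

So it has to beat the rule coil > strand > helix, which even established disorder and B-factor predictors can fail to do. I'll code PSIPRED calls as helix = 1, strand = 2 and coil = 3. Assignments from the coordinates would give the rule information that my network lacks. For each protein I'll compute both Spearman correlations, averaging tied ranks, and subtract the rule's from the network's. The median difference and a Wilcoxon signed-rank test will decide the matter. For scale, I'll run CABSflex on one model per protein, expecting only about 0.7 even with the structure known.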